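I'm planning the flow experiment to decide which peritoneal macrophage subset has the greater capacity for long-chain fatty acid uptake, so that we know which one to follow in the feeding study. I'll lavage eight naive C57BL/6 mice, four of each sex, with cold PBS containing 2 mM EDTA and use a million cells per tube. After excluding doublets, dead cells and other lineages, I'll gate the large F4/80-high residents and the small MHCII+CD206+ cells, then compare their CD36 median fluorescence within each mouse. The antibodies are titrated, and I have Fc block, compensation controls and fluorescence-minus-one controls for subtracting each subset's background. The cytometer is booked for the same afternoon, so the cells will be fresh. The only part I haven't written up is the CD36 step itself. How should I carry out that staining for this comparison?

The choice you'll make from this experiment depends on uptake capacity, and CD36 staining tells you how much of one protein is on the surface. CD36 does help cells take up long-chain fatty acids, but they also cross the membrane without it, and net uptake depends on binding proteins and on the enzymes that trap them as acyl-CoA. Your two subsets differ in origin and metabolism, so there's a real risk that the one with more CD36 isn't the one that takes up more.

The rest of the design looks sound. Comparing within each mouse controls for much of the variation between animals, fresh cells avoid freezing artefacts, and Fc block deals with much of the unwanted antibody binding. The large residents will probably be more autofluorescent, but your subset-specific backgrounds cover that. None of this, though, turns receptor abundance into a rate, so even perfect staining could send you into the feeding study with the wrong cells.

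Since you'll have live cells that afternoon, you can measure uptake itself with a fluorescent long-chain fatty acid such as BODIPY FL C16, keeping the green channel free for it. Wash out the EDTA and resuspend in warm, serum-free medium. Add the probe at around 1 µM with a fixed, low concentration of fatty-acid-free BSA, and sample at roughly two, five and ten minutes at 37°C. Stop with ice-cold buffer containing BSA and wash. Then do the viability stain, Fc block and surface panel cold, including your titrated CD36 antibody for 20 to 30 minutes in the dark. Adding it afterwards keeps it from interfering with uptake.

Include a probe tube held on ice, so you can estimate surface binding for each subset. Also decide now that you're comparing uptake per cell, because the residents may win partly by being bigger.

Choose the subset with the consistently steeper early rise in fluorescence within mice, and keep CD36 as a supporting measurement. The probe is an analogue, but I'm confident it gets you much closer to your question.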